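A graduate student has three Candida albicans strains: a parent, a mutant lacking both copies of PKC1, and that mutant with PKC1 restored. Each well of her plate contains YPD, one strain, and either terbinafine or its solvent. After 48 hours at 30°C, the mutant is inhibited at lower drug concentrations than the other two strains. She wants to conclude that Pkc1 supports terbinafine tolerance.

Question 1. When can a terbinafine assay conceal the contribution of Pkc1?

Answer. This can happen when cercosporamide is used to block the kinase. That compound may fail to sensitize cells to terbinafine and has been reported to protect hypersensitive mutants, for reasons that remain unsettled. Chemical tests with this drug should use staurosporine.

Question 2. Does that concern affect her experiment?

Answer. It does not. She removed Pkc1 genetically, and terbinafine is the only drug in her wells. There is no kinase inhibitor to interfere with it, so she needs neither a compatibility test nor a repeat with staurosporine.

Question 3. How should she finish the analysis?

Answer. She should correct for the blank and express growth as a fraction of each strain's solvent control, allowing for any slower growth of the mutant. She then reads off the first concentration at which that fraction reaches 0.20 or below. A lower value in the mutant, reversed by restoring PKC1, justifies her conclusion for this strain background.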